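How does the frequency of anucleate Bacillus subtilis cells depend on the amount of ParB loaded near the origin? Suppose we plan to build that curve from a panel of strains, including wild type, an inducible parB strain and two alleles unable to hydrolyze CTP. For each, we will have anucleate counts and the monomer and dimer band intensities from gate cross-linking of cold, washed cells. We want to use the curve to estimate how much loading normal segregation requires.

Begin with what makes a band. A dimer forms when the gate cysteines are close together and the cross-linker joins them. Roughly, then,

dimer / total ParB = fraction closed at treatment × cross-linking efficiency.

DNA occupancy does not appear in this expression. To substitute it, closure would have to track loading across the panel, and in chilled B. subtilis it does not. Hydrolysis keeps closed clamps rare, so wild type scores near zero despite bright foci. Without hydrolysis, closed clamps accumulate even when strong parS sites are absent, so mutants score high despite weaker parS enrichment. The curve would misleadingly suggest that normal segregation needs almost no loading.

The axis must therefore come from ParB's location. At parS and flanking DNA, use anti-ParB ChIP-qPCR to calculate

enrichment = (IP/input at the site) / (IP/input at a distant locus).

Cross-check by imaging foci. Because hydrolysis mutants spread further, inspect ChIP-seq widths before comparing totals. If they differ, try summing background-subtracted signal over each whole region as a relative measure. Plot anucleate frequency against ChIP signal, and state the requirement as relative local enrichment.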